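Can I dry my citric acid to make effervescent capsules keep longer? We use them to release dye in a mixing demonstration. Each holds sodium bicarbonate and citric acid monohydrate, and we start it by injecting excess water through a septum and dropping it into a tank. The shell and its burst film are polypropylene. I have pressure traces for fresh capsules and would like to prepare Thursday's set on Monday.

Best answer: Yes, dry it. Drying costs burst pressure when a capsule relies on the acid's own water and vents through gelatin. Gas then forms more slowly, and the soaking gelatin appears to weaken in the meantime. Your film is polypropylene, which keeps its strength in water, so a delay should not lower the pressure at which it breaks. Your injection also supplies all the water the reaction needs. Dry the acid as usual, pack the capsules in moisture-tight bags, and check a few against your fresh traces on Thursday.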